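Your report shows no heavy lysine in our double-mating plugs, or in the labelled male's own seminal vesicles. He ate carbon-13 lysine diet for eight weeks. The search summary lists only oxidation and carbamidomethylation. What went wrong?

Most likely, our search never looked for heavy lysine. With only oxidation and carbamidomethylation specified, labelled peptides would go unidentified. Eight weeks of diet should label seminal vesicle proteins heavily because they turn over quickly, so this probably needs only a new search of the existing raw files.

Please check the diet label for the exact form. Lysine with six carbon-13 atoms adds 6.0201 Da, while the version that also has two nitrogen-15 atoms adds 8.0142 Da. We should search his seminal vesicles first as a light and heavy SILAC experiment, with no arginine label. In MaxQuant, that means multiplicity two with Lys6 or Lys8.

The quickest check is to open the raw spectrum of an abundant lysine-containing SVS2 peptide. With Lys6, a doubly charged peptide should have a partner 3.01 m/z higher, and the light peak may be tiny.

- If the heavy peak is strong, the analysis was at fault. Labels are sometimes set separately from modifications, so we should check the full parameter file and export filters too.
- If it is weak or absent in his vesicles, check sample identity, then the diet certificate and feeding records, particularly access to ordinary chow. Running another of his tissues, such as liver, would separate a sample swap from failed labelling.
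- If his vesicles are heavy but the plugs are light, labelling worked and he contributed little to the pieces analysed. His plug may have been displaced, or he may not have ejaculated, so check the mating records and any remaining fragments.

Once the label is detected, calculate his share using only lysine-containing peptides, dividing the plug's heavy fraction by that of the same proteins in his vesicles. For example, a 45% heavy plug from a 90% labelled male is about half his.

Keep the remaining material frozen for now. If we do need fresh digests, Lys-C is preferable to trypsin because nearly every peptide will then contain lysine.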